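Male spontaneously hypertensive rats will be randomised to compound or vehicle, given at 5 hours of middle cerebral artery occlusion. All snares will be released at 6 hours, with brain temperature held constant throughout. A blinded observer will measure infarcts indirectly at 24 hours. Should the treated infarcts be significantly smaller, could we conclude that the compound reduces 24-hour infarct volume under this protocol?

Protection by accidental cooling is the usual objection, and your temperature control answers it.

The late return of blood also caught my eye, since restoring a supply can add injury after it has ceased to help. Here, 6-hour release can produce around 1.5 times the permanent volume, even though release at 2 or 4 hours merely equals it. Findings differ among laboratories, so a claim about that excess would need checking locally.

To distort a drug comparison, though, the groups must differ in reflow, as when the controls stay occluded. Yours are all reopened together. Any overshoot belongs to the injury that both arms face, and your question doesn't depend on which part of that injury the compound reduces. Compare treated with vehicle as planned, and report the difference with its confidence interval. The conclusion would stand.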